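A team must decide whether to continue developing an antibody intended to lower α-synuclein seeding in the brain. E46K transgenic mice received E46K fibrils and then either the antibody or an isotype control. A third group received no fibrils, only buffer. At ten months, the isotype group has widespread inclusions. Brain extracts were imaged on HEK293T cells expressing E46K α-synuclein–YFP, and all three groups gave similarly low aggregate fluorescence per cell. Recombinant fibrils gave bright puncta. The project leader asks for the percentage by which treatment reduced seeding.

**Question 1. Most people would first divide the antibody group's signal by the isotype group's and report no benefit. Why is that unsound?**

The isotype brains contain abundant aggregates yet read like buffer brains, so the assay has no signal for treatment to reduce. A reporter can miss brain seeds despite sharing their sequence, perhaps because aggregates that accumulate over months in neurons are diluted away in cells dividing daily. The bright fibril wells offer little reassurance, since seeds recovered from a mouse can need a different reporter from the fibrils injected.

**Question 2. What should the team change before estimating an effect?**

They should reassay the extracts with full-length E46K,A53T α-synuclein–YFP. The idea is to retain compatibility through E46K and gain speed through A53T. That mechanism has not been tested directly and the supporting evidence is slim, so they should first confirm that this line separates inclusion-positive isotype brains from buffer brains.

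They should then image all groups at about four days, divide total aggregate fluorescence by cell count, and average the wells for each mouse. Buffer brains must be rerun in the new line, because each reporter has its own baseline.

**Question 3. How do they reach a number that can support the decision?**

With group means A for antibody, I for isotype and B for buffer, the percentage reduction in signal is 100 × (I − A) ÷ (I − B). A dilution series should confirm that signal tracks dose, and the estimate needs a confidence interval across mice, since responses are variable.

Negative brains need phosphorylated α-synuclein staining and a blot for insoluble total α-synuclein before anyone calls them cleared. For positives, injected mass times the fraction of brain per well, divided by well volume, should fall far below the detection limit of a fibril titration. Only then should the result guide the antibody's future.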